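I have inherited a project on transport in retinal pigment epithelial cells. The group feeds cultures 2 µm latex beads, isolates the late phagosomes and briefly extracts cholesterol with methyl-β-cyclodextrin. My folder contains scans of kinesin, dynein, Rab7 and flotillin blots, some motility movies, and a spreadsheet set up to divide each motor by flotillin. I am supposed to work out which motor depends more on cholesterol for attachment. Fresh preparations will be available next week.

Before filling in that spreadsheet, I need to know whether its denominator survives extraction. With macrophage late phagosomes, I would expect about half the flotillin and Rab7 to come off, while dynein stays and spreads out. Full retention divided by half retention gives two, so unchanged dynein would look doubled. A motor that really fell by half would look untouched. Switching to Rab7 would not help, even though it recruits dynein.

I cannot simply correct by a factor of two. Other labs do not all see the same behavior, these are different cells, and dynein's retention tells me nothing about kinesin's. I have to measure them all.

My priority is therefore signal per phagosome. I will make a bead standard curve at 600 nm and use optical density to equalize the washed samples. I will run buffer alongside 10, 20 and 30 mM cyclodextrin, for 15 minutes at 22°C, checking extraction with filipin. Keeping bands in the linear range, I will plot all four proteins separately against dose.

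Next I need to see where the motors sit. I will immunostain, have the slides coded, and take confocal traces around at least 20 phagosomes per condition. The means should track my blots. If a mean holds while the standard deviation around the rim drops, that suggests dispersal, though I cannot resolve individual motors.

Could the movies settle attachment? They cannot, because transport can fail with the motors still aboard. I will score the fraction moving and their speed, then use a trap to time how long they hold above half-maximal load at matched stall forces. Poor teamwork should spare speed but reduce the other two. Treating motor-coated beads will expose any direct inhibition.

Finally, extraction confounds scattering with Rab7 loss. I will try dispersing clusters with purified lipophosphoglycan, confirm that cholesterol, Rab7 and the motors stay, and see whether transport still suffers.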